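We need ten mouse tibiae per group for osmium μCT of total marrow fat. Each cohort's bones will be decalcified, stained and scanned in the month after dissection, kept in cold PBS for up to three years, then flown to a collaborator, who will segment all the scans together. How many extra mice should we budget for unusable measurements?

Years of storage followed by travel make me ask whether a specimen could lose its contents before they're counted. Tibiae with that history can split proximally and release marrow, although the cause isn't proven. Total fat then reads low despite normal distal staining, and excluding those bones shrinks the groups.

But that requires the damage to come before the imaging. Your collaborator will be segmenting images made within a month of dissection, and nothing that later happens to a bone can change them.

Budget ten per group plus your ordinary allowance for animal and dissection losses. Keep the scan settings constant across cohorts, and analyse everything with one threshold as usual.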